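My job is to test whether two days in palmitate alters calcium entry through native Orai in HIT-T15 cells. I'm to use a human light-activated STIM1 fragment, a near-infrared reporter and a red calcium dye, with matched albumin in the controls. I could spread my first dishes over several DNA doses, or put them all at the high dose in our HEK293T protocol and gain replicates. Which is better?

Anyone would ask about effects of the albumin carrier, but both groups get the same amount.

What bothers me is that I'd be probing a limited cellular component with a large quantity of its binding partner. A probe in excess can disturb the very thing it reports on, so I can't assume that more simply saturates the readout.

For this fragment and Orai, the direction is known in HIT-T15: brighter cells give smaller calcium rises, even though HEK293T responds almost without exception. The ratio of fragment to channel probably matters, though nobody has established how. At the high dose I could have so little control response that I'd miss an inhibition by palmitate.

I'll take the dose series. Co-expressing human Orai1 would make responses largely insensitive to expression, but then I'd be measuring added channels, and my question concerns native ones. So I'll titrate downward, keeping barely positive cells and nonresponders, and plot resting signal and (F − F0)/F0 at around 100 seconds against reporter brightness. Then I'll choose a low dose that responds clearly, and compare palmitate with control at matched brightness.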